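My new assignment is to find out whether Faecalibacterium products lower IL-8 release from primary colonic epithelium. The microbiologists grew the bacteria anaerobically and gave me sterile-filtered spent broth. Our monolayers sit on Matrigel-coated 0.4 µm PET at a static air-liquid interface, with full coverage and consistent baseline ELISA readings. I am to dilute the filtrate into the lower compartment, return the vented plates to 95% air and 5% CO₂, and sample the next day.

Seeing a strict anaerobe in the plan makes me stop and think about the inserts. If I had to keep it alive on top of the cells, I would need an anaerobic apical space, and good coverage in air would be little reassurance. On this membrane, the sheet can become patchy without apical oxygen and largely fall away after bacteria are added. I would then grow it on Matrigel over a thin, dried collagen I film bonded to 8 µm PET, because the larger pores alone would leave it unclosed.

What will my cells actually experience, though? The anaerobic work ended in the microbiologists' flask. My plates are vented to air and receive only sterile liquid from below. This is ordinary aerobic interface culture, so I will use the monolayers I have.

My effort belongs in the controls. I will include uninoculated broth at the same dilution and pH, along with untreated wells. At harvest I will check coverage and viability as usual, then compare basal IL-8 between the filtrate and broth groups.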